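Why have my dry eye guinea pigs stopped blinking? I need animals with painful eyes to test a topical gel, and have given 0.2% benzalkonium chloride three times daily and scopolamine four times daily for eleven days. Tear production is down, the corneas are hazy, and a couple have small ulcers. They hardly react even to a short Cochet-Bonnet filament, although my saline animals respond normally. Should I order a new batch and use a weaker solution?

**Best answer:** Don't restart yet. Numbness is expected now, probably from acute injury, and it typically turns into hypersensitivity by day 21 without any dose change. Have your vet examine those ulcers today, since some worsen, and continue within your humane endpoints. Take your baseline on day 21. Randomize if swelling and ulcers have largely resolved, the eyes remain dry, and sensitivity exceeds that of your saline animals. Keep giving both agents while testing the gel. The timing comes from only one lab, so if they aren't ready, review their welfare and retest later.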